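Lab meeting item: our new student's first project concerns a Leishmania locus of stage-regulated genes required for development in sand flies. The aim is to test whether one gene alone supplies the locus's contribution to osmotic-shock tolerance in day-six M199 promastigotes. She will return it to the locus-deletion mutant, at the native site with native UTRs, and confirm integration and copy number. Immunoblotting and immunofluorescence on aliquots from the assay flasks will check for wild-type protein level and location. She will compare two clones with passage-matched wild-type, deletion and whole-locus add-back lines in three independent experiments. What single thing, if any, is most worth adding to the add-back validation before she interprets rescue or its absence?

The assay registers how well a day-six population withstands osmotic shock. A failure to rescue would suggest that the gene is insufficient, but the same result would follow if the restored gene were silent, expressed at the wrong stage or making a mislocalized protein. These are real possibilities in Leishmania, where regulation is largely post-transcriptional and depends heavily on UTRs. Here the native site and UTRs preserve that context, and protein level and location are checked in the very flasks being assayed. An unrelated defect acquired by the deletion mutant could also prevent rescue, but the whole-locus add-back would then fail too and expose it.

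Apparent rescue could arise if excess protein compensated for the missing neighbours, which the copy-number check and immunoblot address. It could also come from a clonal peculiarity, such as altered chromosome dosage, or from adaptation to culture. Agreement between two clones, against passage-matched controls in three experiments, makes those explanations unlikely enough that genome sequencing would have little prospect of changing the interpretation.

Stage composition is another candidate, because day-six cultures are mixtures and metacyclics may differ in tolerance from other forms. However, a substantially mistimed culture should tend to show up in the level and cell-to-cell distribution of a stage-regulated protein. Moreover, if the gene restores tolerance by restoring differentiation, it still supplies the locus's contribution. Distinguishing that route from direct protection is a later question about mechanism.

Finally, correct expression in M199 does not guarantee correct expression or function in the sand fly. That would matter for a claim about development in the vector, but this claim concerns cultured promastigotes, and the validation is done in exactly that material.

Little risk of a misleading rescue or non-rescue remains beyond what the existing controls would reveal. Nothing needs adding, and she should proceed as planned.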